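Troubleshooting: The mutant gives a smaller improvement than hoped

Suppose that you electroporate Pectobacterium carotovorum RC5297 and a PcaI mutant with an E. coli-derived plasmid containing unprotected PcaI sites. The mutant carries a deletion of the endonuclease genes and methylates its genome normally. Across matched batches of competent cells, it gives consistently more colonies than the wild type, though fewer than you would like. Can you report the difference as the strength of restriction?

Yes, the usual calculation applies. A modest improvement is misleading in RC5297 when the deletion also removes the PcaI methyltransferase. That lifts repression of the methylation-dependent endonuclease PcaII, so the cells acquire one barrier as they lose another. Your mutant still methylates its DNA, which keeps the PcaII gene silent just as it is in the wild type. You have no need for further plasmid sources or a methyltransferase expression construct.

Work from the counts you have.

1. Correct each count for dilution and for the share of the recovery culture spread on the plate.
2. Divide by the micrograms of DNA electroporated to obtain the efficiency.
3. Within each matched batch, take the logarithm of the mutant's efficiency divided by the wild type's.
4. Average those values, calculate a confidence interval, and convert both back to the original scale.

The result describes how much PcaI impedes this plasmid under your conditions. Name the plasmid and the E. coli host, and report the figure as fold restriction.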